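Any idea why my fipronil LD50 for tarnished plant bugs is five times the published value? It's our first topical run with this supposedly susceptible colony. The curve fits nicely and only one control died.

My best bet is a difference between your method and the published one. Fivefold gaps between laboratories aren't unusual, and a good curve shows consistency without proving the doses were right. I'd check these in order.

1. Scoring may differ. Fipronil acts fairly slowly, so a 24-hour LD50 can be well above one at 48 or 72 hours, especially if you counted moribund bugs as alive. Match the paper's timing, mortality definition and holding temperature.

2. The insects may differ. Size, age, sex and stage all affect tolerance. Weigh 20, match the published age, and check that you aren't comparing ng per bug with ng per mg, which alone could explain a gap this size.

3. The delivered dose may be low. A stock error shifts the whole curve without spoiling the fit. Make fresh stock from technical material in acetone, correct for purity and protect it from light. Check the applicator's volume and that each drop stays on the thorax.

4. The colony may really be less sensitive. Ask about its origin, any recent field additions and previous exposure to fipronil or cyclodienes. Look at other published baselines too, in case your comparison is unusually low.

After checking the units, run old and fresh stocks side by side, with five or six doses, about 30 adults per dose and acetone controls. Hold them on green beans and record dead and moribund separately at 24, 48 and 72 hours. If fresh stock is more potent, the solution was at fault. If both approach the published value with matched scoring, it was the endpoint.

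If the gap remains, test a known susceptible colony alongside yours before calling it resistance. Failing that, use your own LD50 from three consistent runs as the baseline, noting that it may understate resistance ratios.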